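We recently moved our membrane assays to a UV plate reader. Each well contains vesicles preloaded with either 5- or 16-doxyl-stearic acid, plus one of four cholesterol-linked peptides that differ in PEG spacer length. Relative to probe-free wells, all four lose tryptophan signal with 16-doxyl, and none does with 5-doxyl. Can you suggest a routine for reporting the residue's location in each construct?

This pattern can appear when tryptophan stays in water beside the membrane, probably because the mobile 16-doxyl group visits the interface. Preloading the probes does not prevent that motion. Scoring by the stronger quencher could wrongly bury all four residues, so assign no depths from these wells.

Make your main plate an acrylamide series for each construct and an untagged control, with and without vesicles. Excite at 290 nm, correct for blanks and absorbance, and fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched signal and [Q] is acrylamide concentration. Surface residues should keep most of their buffer Ksv, whereas burial cuts it sharply. Scan emission as well, since burial usually shifts it blue and brightens it.

Free peptide would also appear accessible, so confirm binding through a saturable change in the di-8-ANEPPS 455/525 nm excitation ratio, read at 670 nm. Report bound, accessible constructs without a blue shift as having surface tryptophans. The evidence for this reading is narrow, so also verify that 5-doxyl entered the vesicles.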